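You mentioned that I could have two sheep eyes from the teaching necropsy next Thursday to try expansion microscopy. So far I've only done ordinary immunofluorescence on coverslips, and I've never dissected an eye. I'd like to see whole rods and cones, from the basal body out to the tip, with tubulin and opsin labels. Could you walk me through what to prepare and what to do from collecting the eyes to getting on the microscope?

I'd expand cryosections, which show whole photoreceptors side on. Before Thursday, book a cryostat, practice on an abattoir eye, and try the U-ExM protocol on your coverslips. Get antibodies against tubulin, rhodopsin and cone opsin from different hosts.

Bring a razor, scissors, forceps, cold PBS and 4% paraformaldehyde. Promptly cut around each eye behind the cornea and remove the lens and loose vitreous. With fume extraction, fix one eyecup for 3 hours, then in 2% paraformaldehyde for 24 hours, since brief fixation can leave outer segments broken and swollen. That schedule is for dog retina and sheep may differ, so fix the other for 15 minutes and compare opsin outlines, brightness and expansion. Rinse, cut 5 mm pieces with the choroid attached, and handle only their edges. Sink them in 15% then 30% sucrose, freeze on edge in OCT, and cut 20 µm sections onto coated coverslips. Check one by ordinary immunofluorescence first. Sectioning can slightly damage outer segments, so keep some pieces unfrozen as a fallback.

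Rinse and anchor overnight at 37°C in 1.4% formaldehyde with 2% acrylamide. Soak in cold monomer (19% sodium acrylate, 10% acrylamide, 0.1% bisacrylamide in PBS), then gel with 0.5% each of TEMED and APS for an hour at 37°C. Wear gloves, as acrylamide is neurotoxic. Denature for 90 minutes at 95°C in 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 9.

Wash thoroughly, then stain in PBS with primaries overnight and secondaries for three hours, at twice your usual concentrations. Expand about fourfold in water, mount tissue side down on polylysine, and take stacks with a water objective. Allow a week.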